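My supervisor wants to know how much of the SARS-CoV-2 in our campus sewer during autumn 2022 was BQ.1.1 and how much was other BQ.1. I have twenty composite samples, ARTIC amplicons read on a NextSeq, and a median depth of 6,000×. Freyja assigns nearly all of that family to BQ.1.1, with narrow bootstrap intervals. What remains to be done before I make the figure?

Plotting those numbers could give BQ.1.1 credit for its parent's share. Freyja uses one barcode per lineage, while real genomes have further mutations that sometimes overlap a neighbor's. The error can run either way. Your depth cannot remove it, and every bootstrap reuses the same barcodes.

Refit at the genome level first:

1. Download a complete, lineage-labeled mutation-annotated tree covering that autumn, with its inferred ancestors.
2. Supply it to WEPP with your reads, reference and ARTIC primer positions. WEPP picks haplotypes supported by the reads and estimates their proportions.
3. Add those proportions into BQ.1.1 and other BQ.1, resolving aliases so renamed descendants are counted properly. Where indistinguishable haplotypes fall in both, plot a combined value.
4. Review flagged, poorly explained alleles for missing variants or artifacts.
5. Compare with nearby clinical proportions, allowing around a week's lag.

Validation of this approach is still limited, so also run both tools on known mixtures simulated from real genomes of that season. Simulating lineage roots would hide the problem.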